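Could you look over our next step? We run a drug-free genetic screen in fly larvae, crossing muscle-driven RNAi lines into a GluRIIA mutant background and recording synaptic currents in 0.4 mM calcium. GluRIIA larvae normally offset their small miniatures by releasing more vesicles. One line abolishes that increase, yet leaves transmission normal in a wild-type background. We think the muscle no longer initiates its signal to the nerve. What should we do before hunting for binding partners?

Quantal content reports only the compensation a synapse can express in the recording bath. Your larvae may have induced potentiation normally in life, and even a total block at 0.4 mM can disappear at physiological calcium. Muscle-only RNAi and a normal baseline do not exclude this.

First, record at 1.5 mM with magnesium unchanged, using two-electrode voltage clamp to avoid nonlinear summation. Include wild type, GluRIIA, RNAi alone and GluRIIA with RNAi. Divide mean evoked current by mean miniature current, and compare each GluRIIA group with its partner that has normal receptors. Halved miniatures call for doubled quantal content. Recheck baseline release too.

If compensation appears, locate the transition using 0.5, 0.7 and 1.0 mM. Your chronic design cannot set calcium during induction, so also incubate RNAi-only and control preparations with or without philanthotoxin at 0.3 mM, then record immediately at 1.5 mM. Full compensation argues for intact induction with calcium-sensitive expression.

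If only controls compensate at any concentration, the gene is required across that range, with the failing stage still unknown.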